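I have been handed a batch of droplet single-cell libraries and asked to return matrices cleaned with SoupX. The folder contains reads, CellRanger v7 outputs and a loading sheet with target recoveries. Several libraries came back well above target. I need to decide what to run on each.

Those generous yields bother me. If the extras are empty droplets, SoupX could overestimate contamination severalfold, and I would erase genuine expression. I'll plot log UMIs first. Wherever a surplus comes with a second, lower peak, I'll rerun using `--force-cells` at roughly 120% of target. I want some of that peak left as reassurance that I haven't cut into good cells, so I'll go higher if needed. Then I'll trim at each library's own valley, keeping anything with distinctive markers, and recluster for SoupX. My margin is a guess, so I'll compare estimates across nearby caps.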